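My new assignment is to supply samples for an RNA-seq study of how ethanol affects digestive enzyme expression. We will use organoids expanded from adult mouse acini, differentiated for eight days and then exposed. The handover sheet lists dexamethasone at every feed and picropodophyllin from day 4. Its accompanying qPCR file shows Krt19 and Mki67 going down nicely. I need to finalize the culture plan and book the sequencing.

I should move both drugs into days 0–4 before paying for libraries. That means 10 µM dexamethasone and 0.2 µM picropodophyllin at the day 0 and day 2 feeds, then complete changes without them on days 4 and 6.

They launch redifferentiation but impede its later stage, so the inherited schedule would dampen the very transcripts our ethanol question concerns. Falling Krt19 and Mki67 cannot reveal that loss. Since the benefit in our mice is unknown, I will first compare day 8 Amylase and Cpa1 against continuously treated and base-only wells.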